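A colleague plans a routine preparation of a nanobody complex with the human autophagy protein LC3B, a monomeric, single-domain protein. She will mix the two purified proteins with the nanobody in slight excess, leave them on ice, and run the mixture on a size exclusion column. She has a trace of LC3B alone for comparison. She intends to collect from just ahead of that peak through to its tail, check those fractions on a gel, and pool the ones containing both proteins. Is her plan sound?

Yes. A complex can elute unexpectedly late when a binder breaks up a protein that assembles with itself. One nanobody against the UBA domain of human p62 does this, although p62 oligomerizes through its distant PB1 domain. With a protein like that, she would need to keep every fraction.

Her LC3B is a single-domain monomer, so there is no assembly to lose. Binding adds mass, and the complex should elute at the same position or earlier. She should collect her planned window and pool the fractions that show both bands.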